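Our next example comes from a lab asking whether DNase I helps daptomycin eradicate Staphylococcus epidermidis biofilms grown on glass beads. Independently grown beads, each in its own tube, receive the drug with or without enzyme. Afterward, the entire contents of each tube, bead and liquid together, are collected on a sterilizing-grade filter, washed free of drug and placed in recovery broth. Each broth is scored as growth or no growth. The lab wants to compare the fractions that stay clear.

Now, staphylococci plus DNase should make you pause. When such experiments are read by counting colonies, the enzyme can separate one cluster into several particles, each of which founds its own colony. The count per living cell goes up, and a real gain in killing can vanish from the data. In that setting you need an enzyme-only control and a look at the clumping before you believe a negative result.

But look at what this lab records. Everything in the tube goes into broth, and the only question is whether anything grows. Ten survivors stuck together will turn that broth cloudy, and so will ten survivors floating apart. Cells released from the bead are caught on the filter, so they are included too. Nobody is counting particles, and splitting them cannot inflate the score.

So do just what the lab proposed. Tabulate clear and cloudy broths by treatment, apply Fisher's exact test, and give the difference in proportions with its confidence interval. If the proportions are similar, report no detectable improvement in eradication under these conditions.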